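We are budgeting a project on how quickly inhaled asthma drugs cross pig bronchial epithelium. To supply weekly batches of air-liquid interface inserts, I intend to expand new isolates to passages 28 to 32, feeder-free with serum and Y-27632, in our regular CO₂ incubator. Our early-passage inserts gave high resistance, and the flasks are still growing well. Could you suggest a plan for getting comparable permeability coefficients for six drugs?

Your coefficients require an intact barrier, so budget first for an incubator with oxygen control. Cells taken that far in ambient oxygen keep growing well but nearly always come off the membrane within roughly two weeks of airlift. You would be measuring passage through exposed filter, and changing oxygen after seeding would not help.

1. Maintain the isolates at 2% O₂ and 5% CO₂ from their first plating, on collagen I in serum-containing cFAD with 10 µM Y-27632. Freeze stocks as you go.
2. Load inserts with 200,000 cells/cm² and airlift at confluence, two to four days later.
3. Differentiate under ambient oxygen, continuing the inhibitor to limit gaps.
4. Qualify each donor at assay passage over at least three weeks, with and without inhibitor, because the supporting evidence is sparse. Look for cilia, mucins and sustained resistance, calculated as (sample ohms − blank ohms) × area. Values above 1,000 Ω·cm² are attainable.
5. Compare drugs on inserts matched for passage, oxygen history and inhibitor, checking resistance before and after transport.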